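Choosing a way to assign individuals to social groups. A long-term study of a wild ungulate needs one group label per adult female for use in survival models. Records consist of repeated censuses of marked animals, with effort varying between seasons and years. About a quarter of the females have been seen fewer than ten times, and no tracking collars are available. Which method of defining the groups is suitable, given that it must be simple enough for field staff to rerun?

I would build an association network from the censuses and split it with Louvain community detection. It needs no preset number of groups, and staff can rerun it as one R script using asnipe and igraph.

Count females in the same party as associated, using a fixed field rule such as 50 m between neighbours, and treat each census as one sampling period. Use the simple ratio index, calculated only over censuses when both females were marked and alive. This handles much of the variation in effort, but stick to consistently surveyed seasons if grouping changes through the year. Fix the resolution at 1 and set the random seed.

Build the network from females with at least ten sightings, then assign each remaining female to the group with which she has the highest mean association. Flag her as uncertain if she has fewer than about three sightings or two groups are nearly tied. Keep these females in the analysis, because rarely seen animals are often those that died early, and dropping them would bias survival upwards.

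Check the result once by resampling censuses a few hundred times and seeing how often females stay together. Modularity above about 0.3, with stable membership, suggests usable groups. Fit the survival models with and without the uncertain females, and use a mark-recapture model if detection is well below one.

If the censuses record locations and females are faithful to home ranges, clustering their mean positions is a good alternative. It copes better with few sightings, though the groups then reflect shared habitat as much as social ties. If females often switch groups, assign annual labels from the preceding two or three years. If neither method gives stable groups, use location and local density as covariates.

Cluster numbers are arbitrary, so have the script match each new group to the previous list by shared members and keep its name.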